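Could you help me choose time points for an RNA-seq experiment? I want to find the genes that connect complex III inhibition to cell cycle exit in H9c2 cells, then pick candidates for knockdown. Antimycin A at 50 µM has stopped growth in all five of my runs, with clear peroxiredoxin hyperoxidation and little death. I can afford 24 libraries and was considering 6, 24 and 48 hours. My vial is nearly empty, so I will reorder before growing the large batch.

Save what remains in that vial and postpone the libraries. Your replacement may give nearly normal growth with just as much hyperoxidation. Antimycin is a fermentation product, and arrest at this dose can belong to a single lot. Five repeats cannot exclude that, and saturating complex III does not prevent other activities. You could end up knocking down genes that respond to one vial.

First pilot the old material beside two new lots, covering at least two suppliers. Include vehicle, a dose range and ideally myxothiazol in each run. Seed sparsely enough for uninhibited growth, and verify that oxygen consumption stays blocked. Measure EdU, Annexin V/7-AAD and doublings, calculated as log2(final nuclei/starting nuclei). Keep serum constant, then confirm with another batch.

If every lot arrests cells at doses that block respiration, proceed with your time course. If any permits division despite the block, inhibition alone does not explain the arrest. In that case, spend the libraries on vehicle, arresting and nonarresting lots at one time point, analyzed as separate groups. Be wary of ATF4, CHOP and HO-1 as candidates if only one lot strongly induces them.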